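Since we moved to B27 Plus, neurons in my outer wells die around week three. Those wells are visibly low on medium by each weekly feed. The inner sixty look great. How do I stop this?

This is almost certainly evaporation. The outer wells lose water between feeds, and partial medium changes let the salts build up until the neurons die. With the inner sixty thriving, B27 Plus itself is fine, though the switch may have exposed the problem if you also started feeding less often.

The most reliable fix is to plate only the inner sixty and fill the outer 36 with 200 to 300 µL of sterile water or PBS, topped up at each feed. If you need all 96 wells, I would combine the following:

- Use plates with a fillable moat, or a lid designed to limit evaporation. Breathable cloth seals still let plenty of water escape.
- Keep the incubator pan full and put the plates at the back, ideally in a loosely covered box with an open dish of sterile water.
- Keep 200 µL in each well, so that the same loss matters less, and change half every three to four days.
- Replace any remaining loss with sterile culture-grade water before feeding, since topping up with medium leaves the excess salt behind. Measure the loss in a few spare wells so you don't overshoot.

Before committing more neurons, fill two cell-free plates with medium and incubate one the old way and one the new way. After a week, compare volumes in the corner, edge and centre wells, or osmolality if you can borrow an osmometer. Aim for less than about 5% loss in the corners, which dry fastest. If they still lose more, check the door gasket and try an incubator that is opened less often.

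For plates already running, bring low wells back up with water in two or three additions over a day, because a sudden drop in osmolality also hurts neurons. Leave those wells out of your analysis even if they recover, and check that your controls weren't all sitting in the outer columns.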